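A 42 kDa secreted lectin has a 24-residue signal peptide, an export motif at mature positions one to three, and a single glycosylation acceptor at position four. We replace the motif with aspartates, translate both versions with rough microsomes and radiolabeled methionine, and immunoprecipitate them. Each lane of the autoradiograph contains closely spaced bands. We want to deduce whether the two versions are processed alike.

Each chain may retain its signal peptide and may acquire a glycan, so its apparent mass is approximately

M = m + 0.11Ls + Gg + c.

Here m is the mature polypeptide mass in kDa, L is signal peptide length, G is 2–3 kDa, and c is any charge effect. The indicators s and g equal one when signal peptide and glycan, respectively, are present, and zero otherwise.

Since 0.11 × 24 is about 2.6, precursor mimics glycoprotein. Therefore compare samples with and without proteinase K, and read protected bands on a long gel.

Sequence cannot supply g. Wild type can be glycosylated despite adjacent co-translational receptor binding, whereas acidic residues preceding an intact sequon can prevent glycosylation without disturbing cleavage.

Force g to zero by changing the acceptor to glutamine in both backgrounds. Subtracting the double mutant from the mutant cancels m, c and the signal term, leaving Gg. If both match the glutamine-only standard, one glycan below wild type, the mutant is cleaved but unglycosylated. If the glutamine constructs differ, a cleavage-blocked glutamine standard distinguishes s from c.

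Evidence for this loss is narrow, and mutants and laboratories differ, so verify g with Endo H, which shifts only glycosylated chains.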